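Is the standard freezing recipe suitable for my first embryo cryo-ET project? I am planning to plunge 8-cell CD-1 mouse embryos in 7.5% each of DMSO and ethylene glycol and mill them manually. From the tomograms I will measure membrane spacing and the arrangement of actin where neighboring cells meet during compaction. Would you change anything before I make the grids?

Your plan is the right one. That recipe becomes excessive when people carry it over to isolated 6/8-cell blastomeres, which vitrify at 2.33% of each agent. Separating the cells is worthwhile for high-resolution lattice averaging, where automated milling and extra lamellae supply the necessary particles. Those preparations have better contrast too, perhaps owing to the lower dose, though its share relative to hardware and milling remains open.

You, however, are measuring the places where neighboring cells meet. Dissociation would destroy exactly those contacts. Your embryos have to stay whole, and 7.5% each is the appropriate amount for a whole embryo. The single-cell dose is no guide to what your much thicker specimen needs.

Equilibrate the embryos for 6 minutes in 3.5% each of DMSO and ethylene glycol, followed by 3 minutes in 7.5% each. Then plunge them and mill manually as you intended, placing your lamellae across the boundaries between cells.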